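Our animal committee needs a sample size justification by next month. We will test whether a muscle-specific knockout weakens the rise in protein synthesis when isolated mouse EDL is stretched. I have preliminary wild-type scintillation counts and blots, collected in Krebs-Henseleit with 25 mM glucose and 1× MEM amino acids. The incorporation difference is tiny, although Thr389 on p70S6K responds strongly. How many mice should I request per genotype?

Base that number on a new wild-type pilot in high-glucose DMEM. Your present solution can leave synthesis apparently unchanged despite robust mTOR activation, giving the knockout almost no response to weaken. Powering from those counts could waste many mice, while powering from Thr389 would use the wrong endpoint.

Compare resting and stretched muscles with DMEM throughout, measuring incorporation and phosphorylation. Support for this choice is narrow, so establish that incorporation climbs in your hands. Then use that increase and its variance to power the genotype-by-stretch interaction for the smallest loss you care about.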